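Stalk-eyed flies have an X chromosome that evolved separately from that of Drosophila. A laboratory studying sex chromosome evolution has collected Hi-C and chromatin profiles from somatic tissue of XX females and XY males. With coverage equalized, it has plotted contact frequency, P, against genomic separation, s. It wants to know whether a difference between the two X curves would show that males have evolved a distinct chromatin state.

Ligation joins nearby DNA within or between paired homologs, so P(female) = C(paired) + T, where C counts within-copy contacts and T counts between-copy contacts. T's share rises with separation, so removing it steepens decay. But P(male) = C(alone), and a lone, probably more flexible fibre redistributes contacts outward. Obtaining C(alone) therefore requires refolding. Simulate tethered copies, then separated untethered copies, with identical states. Fit log P = a + b log s to each. Pairing loss contributes b(unpaired) − b(paired), predicted to be positive. Only one Drosophila model supports this, so confirm pairing here and check that inactive chromatin shifts.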